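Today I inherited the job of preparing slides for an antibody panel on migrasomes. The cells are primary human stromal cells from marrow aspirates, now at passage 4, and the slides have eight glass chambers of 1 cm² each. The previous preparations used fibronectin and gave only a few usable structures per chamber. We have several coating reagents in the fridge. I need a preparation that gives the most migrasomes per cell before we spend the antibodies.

Does this job require the cells to travel? It does not, and that matters because stromal cells can make migrasomes just by pulling in their edges. Picking fibronectin for its support of migration ignores that source. Poly-L-lysine is the better starting choice, ahead of collagen IV and laminins too, probably because fibres stay more firmly stuck to it.

First, I will coat at 5 µg/cm². The solution strength equals that density times the wetted area, divided by the volume. With 0.2 mL in a 1 cm² chamber, I need poly-L-lysine at 25 µg/mL. Neighbouring chambers will get fibronectin at the same density, since the preference rests on little evidence and I do not know the gain for our donors.

Second, I will plate in low-glucose DMEM with 10% fetal calf serum, leaving room between the fibre networks. I must finish the work by passage 5.

Third, I will fix with paraformaldehyde after about 24 hours and add fluorescent wheat germ agglutinin. Leaving the slides over the weekend would risk losing migrasomes to detachment.

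Fourth, I will photograph the complete surroundings of each cell and inspect fibre shafts, forks and tips. Little triangular swellings count, as do the big round ones. Loose migrasomes go in their own column. Since the lectin stains other membranes too, I will check some structures for TSPAN4.

Finally, I will score over 150 cells per replicate for the proportions with fibres and with migrasomes, and over 50 for the number per cell. After three independent runs, I will commit the antibodies to the coating whose median count is reliably higher. If the project later calls for a natural matrix, I will return to fibronectin or laminin-411.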